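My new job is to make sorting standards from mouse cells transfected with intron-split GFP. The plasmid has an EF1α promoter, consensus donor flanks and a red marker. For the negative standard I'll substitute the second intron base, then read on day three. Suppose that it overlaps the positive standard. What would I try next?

I'd be trusting one lesion to stop a process, although supportive surroundings can keep a damaged process running. A Toxoplasma strain that needs uracil supplements in culture still multiplies slowly in immunodeficient mice, probably on traces from the host. My donor probably gets its support from the flanks, with high copy number magnifying the yield. A gate drawn above that standard would cost me real positives.

Moving the mutation to the first base wouldn't solve it, because either single change leaves many cells fluorescent in this context. The off state takes both donor bases, or one plus a flank. I'd change both and, since the evidence comes from one intron, confirm beside the parent that red cells show only background green before setting the gate.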